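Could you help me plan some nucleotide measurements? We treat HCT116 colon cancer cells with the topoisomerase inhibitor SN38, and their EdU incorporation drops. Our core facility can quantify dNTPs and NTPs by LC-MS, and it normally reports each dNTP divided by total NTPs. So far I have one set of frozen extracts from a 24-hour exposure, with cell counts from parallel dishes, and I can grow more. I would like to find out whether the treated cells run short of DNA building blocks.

Each pool you measure is the running balance of synthesis, incorporation into DNA and other losses. SN38 obstructs replication downstream of ribonucleotide reductase, so consumption can fall while production continues. Expect some dNTPs to accumulate, perhaps mainly dATP and dTTP.

Your facility's report could hide this. Such treatment can double or triple NTPs per cell in cancer lines, and doubling the denominator makes an unchanged dNTP look halved. I would proceed as follows.

1. Set up several doses and times with matched vehicle controls, including the gentlest exposure that slows replication.

2. Record intact cell number, viability and DNA content at every harvest. Dead cells can contribute biomass after losing their nucleotides, which also creates an apparent shortage.

3. Extract equal cell numbers rapidly in the cold. Ice-cold 10% trichloroacetic acid with 15 mM MgCl₂ is one option, but agree on the extraction and cleanup with your facility. Quantify all four dNTPs and all four NTPs in each extract.

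4. Compare summed NTPs per intact cell between treated and control samples. This is the check that decides your analysis. If they have moved in either direction, use dNTP amounts per intact cell.

5. Only if they are steady, calculate R = (dNTP/ΣNTP in treated cells) ÷ (dNTP/ΣNTP in controls) for each dNTP. Report absolute amounts in either case.

6. Judge the four together. Increases in most, alongside reduced EdU incorporation, argue against general starvation. Several marked decreases per intact cell suggest restricted supply. One small decrease does not establish reductase inhibition, although it could affect fork speed.

7. Inspect the DNA profiles for a buildup in early S phase, which can itself change average pools.

Published findings are mixed, particularly on which dNTPs rise, so confirm the pattern in independent cultures of your own line.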